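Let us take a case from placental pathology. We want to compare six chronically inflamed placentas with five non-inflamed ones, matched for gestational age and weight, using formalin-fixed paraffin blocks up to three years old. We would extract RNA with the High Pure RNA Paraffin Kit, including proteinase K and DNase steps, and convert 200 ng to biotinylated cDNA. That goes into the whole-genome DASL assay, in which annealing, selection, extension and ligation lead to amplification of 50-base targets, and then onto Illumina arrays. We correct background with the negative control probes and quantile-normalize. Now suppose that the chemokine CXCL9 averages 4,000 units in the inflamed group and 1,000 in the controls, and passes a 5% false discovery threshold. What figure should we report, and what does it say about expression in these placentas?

Let's follow a CXCL9 transcript from delivery. It first waits in cooling, oxygen-starved tissue, where some RNA decays and stress genes respond. Could that wait create our difference? It would have to differ systematically between groups and shift CXCL9 fourfold relative to other transcripts. CXCL9 is driven mainly by interferon gamma, so ordinary delays are a poor explanation compared with inflammation already present before birth.

Next, formalin crosslinks our transcript to proteins, hot wax surrounds it, and it slowly fragments during storage. If the pieces become too short, it disappears from the assay. But proteinase K releases fragments that are typically, as a rough estimate, 100 to 200 bases long in blocks of this age, and DASL needs only about 50. We will lose some targets in both groups. To manufacture this result, damage would have to be much worse in the controls and selective enough to survive normalization. Nothing here suggests that, and similar damage in both groups would mostly cost us sensitivity.

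Finally, our molecule is copied, amplified and hybridized. Amplification and array response are not perfectly proportional, and background correction affects ratios, so fourfold in signal need not be exactly fourfold in molecules. However, we compare the same probe across samples, which largely cancels its efficiency, and saturation would tend to shrink the difference. This limits the precision of the figure without threatening its direction.

We should report a fourfold higher normalized CXCL9 signal in inflamed placentas, a log2 difference of 2, significant at a 5% false discovery rate. It supports substantially greater CXCL9 transcript abundance in the sampled tissue, consistent with interferon-driven chronic inflammation. Because we extracted whole tissue, the increase can reflect more expressing cells, more expression per cell, or both.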